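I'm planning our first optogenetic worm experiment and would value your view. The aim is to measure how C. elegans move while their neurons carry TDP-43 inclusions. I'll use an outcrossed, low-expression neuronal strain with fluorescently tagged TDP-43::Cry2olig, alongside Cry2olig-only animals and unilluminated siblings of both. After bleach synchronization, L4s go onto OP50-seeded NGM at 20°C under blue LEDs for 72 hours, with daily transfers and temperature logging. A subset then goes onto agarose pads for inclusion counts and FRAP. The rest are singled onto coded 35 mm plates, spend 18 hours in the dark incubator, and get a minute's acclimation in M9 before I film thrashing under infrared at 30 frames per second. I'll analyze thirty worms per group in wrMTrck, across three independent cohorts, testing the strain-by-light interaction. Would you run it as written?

Three days of blue light is hard on worms, since they sense and avoid it and can suffer oxidative damage. However, your illuminated Cry2olig-only animals share that exposure, temperature is logged, and the interaction test separates general light damage from effects involving TDP-43. Unilluminated siblings cover the burden of expressing the fusion, and infrared filming will not activate Cry2. None of those needs changing.

The step that troubles me is the 18 hours in darkness. Counting inclusions one day and measuring movement the next is reasonable in conventional aggregation strains, where deposits persist without any stimulus. Cry2olig clusters are reversible, dispersing in the dark with a half-life of roughly tens of minutes. Your interval is many times longer, and also gives chaperones and degradation pathways time to work. You would therefore confirm inclusions in one set of worms and film another set that may have lost them, although results differ between labs on whether these TDP-43 inclusions dissolve in the dark.

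Prolonged illumination could mature TDP-43 into assemblies that no longer need Cry2, but you cannot assume that, especially at low expression. FRAP does not settle it either, because slow exchange over minutes just after illumination does not establish survival overnight. Normal thrashing could then reflect recovery, while poor thrashing could reflect lasting damage in neurons that are now clear. Neither would tell you how worms move while carrying inclusions, and your controls cannot distinguish these possibilities.

I would not run it quite as written. I am confident the gap is a serious risk, although I cannot say what fraction of inclusions would disappear. First, single the worms onto their coded plates for the final 18 hours of the 72-hour exposure, keeping unilluminated siblings dark, and film after a short, fixed dark interval, roughly ten minutes including acclimation, to let the acute light response subside. Second, count inclusions in the filmed worms immediately afterwards, taking the first image quickly so that the excitation light does not create fresh clusters.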